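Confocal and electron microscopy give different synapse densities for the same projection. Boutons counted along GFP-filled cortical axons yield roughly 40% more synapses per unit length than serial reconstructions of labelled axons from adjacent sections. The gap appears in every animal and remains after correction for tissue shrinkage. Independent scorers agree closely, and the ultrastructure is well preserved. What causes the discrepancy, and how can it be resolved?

Most likely, the confocal count includes swellings that aren't synapses. Varicosities containing mitochondria or transport cargo look like boutons in a GFP fill, and scorers would agree on them every time. A size cutoff is unlikely to separate them cleanly. Their share varies between preparations and can be small, so measure yours before applying any correction.

To test this, image axons by confocal, then reconstruct those same segments by serial EM, using blood vessels or laser marks as landmarks. Score each swelling for vesicles and a postsynaptic density. Also search between swellings for synapses that confocal misses.

Swellings without either feature confirm overcounting. If the counts now match, suspect that the original methods sampled different branches or layers. If vesicle clusters lack a clear density, check whether EM is missing synapses cut en face or obscured by DAB, using section tilting or immunogold.

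If correlation is impractical, count only axonal sites with bassoon apposed to Homer1, and report uncorrected counts as varicosity density.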